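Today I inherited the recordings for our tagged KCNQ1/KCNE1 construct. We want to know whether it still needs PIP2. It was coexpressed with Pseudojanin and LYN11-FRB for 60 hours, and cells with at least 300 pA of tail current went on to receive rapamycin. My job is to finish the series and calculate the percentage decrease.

That cutoff must go, because it could discard the most affected cells. Pseudojanin works before recruitment and, with its anchor, can almost silence this channel. Percentage decreases would hide that.

I'll select by fluorescence and measure current per capacitance without rapamycin, at a fixed time after break-in, alongside dead Pseudojanin plus anchor. Basal inhibition is 1 − (mean active density / mean dead density). Other labs' findings vary, so I need our own value. If our baseline is reduced, I'll report that and treat the percentages as describing only the leftover current.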